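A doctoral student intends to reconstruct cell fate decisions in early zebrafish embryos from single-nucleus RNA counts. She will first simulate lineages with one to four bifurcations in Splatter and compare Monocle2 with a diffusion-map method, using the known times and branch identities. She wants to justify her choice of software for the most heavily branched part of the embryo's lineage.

**1. The usual approach takes the Splatter winner, whose lead may vanish on another simulator. Why?**

Pseudotime rankings vary with the simulator. Embedded Splatter branches often come near earlier segments, and Monocle2's ordering worsens with more of these short-circuits while diffusion maps remain reliable. Sparse PROSSTT trees can favour DDRTree tools instead. The overlap is known under largely default count settings, so she should check for it under settings fitted to zebrafish nuclei.

**2. Should she remove trees that overlap?**

She should first compare noise-free gaps between non-adjacent branches, relative to branch length, with those in matched trees built to diverge. Much smaller gaps justify regenerating the trees or reporting them separately, and similar gaps mean keeping them. Inadequate divergence is only the likely explanation. If noise or embedding is responsible, removal could mask a method's weakness.

**3. What should decide her choice?**

She should run both methods on Splatter and PROSSTT, matching bifurcations and cells per branch, and report pseudotime and branch accuracy at every bifurcation count. She should then choose a method whose advantage on complex trees holds under both simulators.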